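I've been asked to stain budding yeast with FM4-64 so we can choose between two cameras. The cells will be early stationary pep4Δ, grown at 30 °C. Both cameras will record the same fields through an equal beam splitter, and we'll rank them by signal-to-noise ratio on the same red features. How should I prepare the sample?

Old mutant cells make me hesitate over a standard timetable, since anything sluggish looks defective when inspected early. Splice-altering morpholinos in lab-grown retina can seem useless after days, yet gain effect over weeks.

The equivalent here is dye still travelling to the vacuole. A half-hour chase serves in log phase, but early stationary wild type needs about three hours, and pep4Δ and atg15Δ are often unfinished even then. To count vacuoles, I'd have to establish a chase for each strain.

But that delay misleads only if my answer depends on which compartment is red. Both cameras will see the same features at the same moment, and an endosome will test them as fairly as a vacuole.

I'll use the ordinary preparation: 2 µM dye for five minutes, a wash and a 30-minute chase. Then I'll compare the cameras on whatever is labelled.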